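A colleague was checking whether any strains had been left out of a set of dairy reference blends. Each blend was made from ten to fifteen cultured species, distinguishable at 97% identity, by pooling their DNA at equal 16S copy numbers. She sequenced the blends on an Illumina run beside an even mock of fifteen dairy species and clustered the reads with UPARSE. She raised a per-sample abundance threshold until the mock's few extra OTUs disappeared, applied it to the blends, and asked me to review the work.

The blends are built just like the mock, from a few species in equal amounts. That decides whether her threshold can be transferred. Tuning a cutoff on an even mock causes trouble in soil, faeces and other natural material, where many real members are rare and vanish along with the artefacts. These blends have no rare intended members. Each species should supply roughly 7 to 10% of the template, so her calibration is appropriate. I would complete the job in the ordinary way.

1. Confirm that PhiX and other non-16S reads were removed before clustering and chimera checking, and discard OTUs with only one or two reads in the entire table.

2. Match the retained mock OTUs to their references. A count of fifteen is only correct if they are the fifteen expected species.

3. Look at the discarded extras. A sequence whose segments match different members is a chimera, while a match to another library suggests cross-contamination, a common source of leftovers with UPARSE. A few extras give no reason to change pipeline.

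4. Use foreign reads in the mock to estimate leakage between libraries, so that a trace of an omitted strain is not mistaken for its presence.

5. Keep her threshold, checking that it lies comfortably below the weakest true mock member, since equal templates do not amplify equally. In each blend, divide each OTU's count by that blend's total reads and retain those that reach the threshold.

6. Rarefy to a common depth if OTU counts are to be compared, and confirm that slightly higher and lower thresholds give the same species lists. All blends should share primers, platform and processing.

7. Compare each list with its recipe and follow up any missing species.

Her approach can stand, and she can report the blends using the cutoff she chose.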